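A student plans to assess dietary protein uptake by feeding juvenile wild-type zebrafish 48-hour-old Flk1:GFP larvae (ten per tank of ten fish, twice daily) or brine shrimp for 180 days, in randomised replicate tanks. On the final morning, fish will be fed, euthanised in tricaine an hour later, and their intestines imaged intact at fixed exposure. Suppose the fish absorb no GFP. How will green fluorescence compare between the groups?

I first ask what the camera responds to, and the answer is any green emission in the intestine, whether from the wall or the lumen. One hour after feeding, the lumen will still hold the last meal. In one group, that meal is larvae whose blood vessels are full of GFP. Would digestion have extinguished it? I doubt it, because GFP's folded barrel resists proteases, and zebrafish have no acidic stomach to denature it. Each fish averages only one larva, so the signal will vary with who ate, but that should be enough to see.

I also wonder about autofluorescence from gut tissue, bile and brine shrimp. It will add a diet-dependent background, but is unlikely to match concentrated patches of GFP.

So even with no absorption, I expect the larva-fed group to be greener, with patchy fluorescence from gut contents that could be mistaken for uptake. The 180 days of feeding need contribute nothing to it. I would fast the fish for roughly 24–48 hours to clear the lumen, or flush the intestines promptly if short-lived uptake matters. I would then look for GFP inside enterocytes in sections, using fish fed non-transgenic larvae as the control.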